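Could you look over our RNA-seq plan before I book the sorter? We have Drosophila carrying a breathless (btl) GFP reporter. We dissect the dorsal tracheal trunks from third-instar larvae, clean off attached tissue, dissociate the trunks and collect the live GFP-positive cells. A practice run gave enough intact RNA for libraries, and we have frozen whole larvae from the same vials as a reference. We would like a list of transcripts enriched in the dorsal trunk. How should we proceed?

A sorted profile is the pooled RNA of every cell that entered the machine and was bright enough to pass the gate. Its composition therefore depends on both the label and the starting material.

That causes trouble when the starting material is whole embryos. There, a btl reporter marks amnioserosa, lateral ectoderm and endoderm as well as trachea and ventral midline. The sorter collects them all, so tracheal enrichment is weak and subtracting a midline profile cannot rescue it.

You start with cleaned larval trunks. Your dissection has already selected the tissue by anatomy, and other organs that might express the reporter never reach the tube. Go ahead with the ordinary comparison, using btl as your only label.

1. Prepare at least three independent batches of trunks, each paired with whole larvae of the same age. Keep handling times short and consistent.

2. Set the GFP threshold with trunks from nonfluorescent larvae, and exclude debris, doublets and dead cells.

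3. Extract RNA from the sorted cells and the reference by the same procedure.

4. Run a routine qPCR check with a tracheal marker and markers for fat body and muscle, which can cling to dissected trunks. Normalise to stable reference genes, then divide each sorted value by its whole-larva value. The tracheal marker should rise and the others should fall sharply. If they persist, clean the trunks more carefully or tighten the gate.

5. Make all libraries together from matched RNA inputs, and test for differential expression with batch included in the model.

6. Rank the significant genes by enrichment and confirm your favourites by in situ hybridisation, since dissociation can itself induce some transcripts.

You can report the result as a dorsal trunk profile. There is no need for a second enhancer or a midline control.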